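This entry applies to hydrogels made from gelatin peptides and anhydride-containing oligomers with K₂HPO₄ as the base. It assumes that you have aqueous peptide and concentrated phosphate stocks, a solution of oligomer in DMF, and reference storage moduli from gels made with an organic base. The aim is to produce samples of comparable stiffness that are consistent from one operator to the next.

1. Combine phosphate and peptide stocks 1:4 by volume. Leave out the oligomer, because a white precipitate forms at this stage.
2. Mix thoroughly for 30 s at minimum, and proceed only when completely clear. Cross-linking around undissolved material, as happens when all three stocks go in together, produces weak, uneven gels.
3. Add an equal volume of oligomer, so that the reaction begins in a uniform solution.
4. Vortex for 5 s and mould promptly, since setting has begun.
5. Verify clearing and stiffness for each new formulation, as supporting evidence is limited.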